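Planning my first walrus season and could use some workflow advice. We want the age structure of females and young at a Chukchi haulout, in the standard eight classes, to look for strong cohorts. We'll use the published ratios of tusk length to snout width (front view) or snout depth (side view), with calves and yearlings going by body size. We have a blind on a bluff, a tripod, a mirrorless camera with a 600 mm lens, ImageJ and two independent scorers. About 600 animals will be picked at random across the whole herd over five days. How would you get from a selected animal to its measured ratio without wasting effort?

A tusk's length must pass from the animal into an image and then into a pixel measurement. At the first step it can disappear altogether, because resting walruses hide their tusks behind neighbours or against the ground. Replacing a hidden animal with a convenient one would favour alert animals and those at the edge, which may differ in age. Yet 600 animals in five days allows only about four minutes each over eight-hour days, so waiting on them one at a time is expensive. Watching several selected animals in one patch lets those waits overlap.

Once the head rises, the tusk is projected onto the sensor. Distance and magnification cancel because tusk and snout share a frame, so no scale bar or rangefinder is needed. Angle does not cancel. A tusk tilted 25 degrees out of the image plane appears about nine percent shorter while frontal snout width is unchanged, which could move an animal into a younger class. From a bluff, a single photograph can easily miss the square view. A short burst during the head movement offers several angles, with more detail and less material to search than continuous video.

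The image then becomes two lengths. Measuring every frame adds little, since averaging foreshortened views preserves their bias. One well-aligned frame is enough, and the two scorers already reveal uncertainty in placing the endpoints. Calves and yearlings bypass this step because body size classifies them.

The workflow is therefore to number a few randomly selected neighbours on an overview photograph, watch them together, and shoot a burst whenever one lifts its head, noting the file numbers. Animals that stay hidden are revisited and, failing that, recorded as unclassified without substitution. Each evening, one person picks the sharpest square front or side frame per animal. Both scorers independently draw the tusk and snout lines in ImageJ, with a macro saving the identifier, view, ratio and corresponding class.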